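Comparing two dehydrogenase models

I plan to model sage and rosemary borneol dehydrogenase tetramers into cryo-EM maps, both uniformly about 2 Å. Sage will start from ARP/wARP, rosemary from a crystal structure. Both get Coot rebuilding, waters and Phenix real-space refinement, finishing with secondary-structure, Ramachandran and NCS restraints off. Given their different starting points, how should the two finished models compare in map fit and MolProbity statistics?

I start with what these tools assume. ARP/wARP was developed for well-resolved protein crystal density, and it relies on recognisable peptide and side-chain features. Cryo-EM maps show electrostatic potential, so acidic side chains can look weak and sharpening affects which waters appear. Still, two ordered enzymes at a uniform 2 Å should provide the features needed for tracing, and those quirks apply to both maps.

Could the rosemary model keep an advantage from its crystal structure? It may begin with better rotamers and more complete loops, while the sage trace may have gaps or misplaced peptides. For that to last, errors would have to survive rebuilding in density that shows most carbonyls and side chains clearly. The experimental map also stays fixed during real-space refinement, so there is no feedback from model phases as there is in crystallography. I would expect only a few local differences to persist.

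I also wonder whether releasing the Ramachandran and secondary-structure restraints would leave the backbone worse than in a comparable crystal structure. At 3.5 Å, or in poorly resolved regions, that would worry me. At a uniform 2 Å, the density defines peptide orientations well, and bond, angle and nonbonded restraints still apply. Releasing NCS should matter little either, especially if the maps were symmetry averaged.

I therefore expect the two finished models to be very similar in quality, with no systematic advantage from either starting point. As rough estimates, both should reach masked map correlations of 0.8 to 0.9, map-model FSC 0.5 crossings near 2 Å, MolProbity scores of 1 to 1.6, single-digit clashscores and 96 to 98% favoured Ramachandran residues, with almost no outliers. I would attribute small gaps to map quality, sharpening and rebuilding choices before blaming the starting model.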